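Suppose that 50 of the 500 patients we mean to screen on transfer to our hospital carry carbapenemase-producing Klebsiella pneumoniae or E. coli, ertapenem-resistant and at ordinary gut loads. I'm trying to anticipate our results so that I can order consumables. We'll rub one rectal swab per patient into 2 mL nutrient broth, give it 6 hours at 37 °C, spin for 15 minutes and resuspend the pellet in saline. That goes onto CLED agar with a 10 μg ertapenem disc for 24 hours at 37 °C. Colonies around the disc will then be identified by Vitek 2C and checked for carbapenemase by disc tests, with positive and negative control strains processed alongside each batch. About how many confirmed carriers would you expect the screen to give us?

If your count came out low despite perfect controls, I'd look first at colony picking, because pure control strains never face mixed gut flora. Enterococci, Pseudomonas and Acinetobacter can grow near ertapenem, and a carbapenemase producer can shelter susceptible neighbours. To lose many carriers, though, these would have to hide the target routinely. At ordinary gut loads, six hours in broth followed by pelleting should supply plenty of Klebsiella or E. coli, and their large, usually yellow colonies are recognisable on CLED. Purifying each colony type nearest the disc should limit this to a few misses.

Vigorous controls also wouldn't reveal patient strains that need more than 24 hours. However, both species normally form colonies overnight even when resistant, so slow variants should be too rare to affect your order. A second day would mostly add background growth.

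I'd expect roughly 45 confirmed carriers, plausibly 40 to 50, with the odd loss from a poor swab or a borderline isolate at the zone edge. Order broth, plates and ertapenem discs for 500 plus controls and about 10% spare. As a rough allowance, budget 100 to 150 purity plates, Vitek cards and confirmation sets, since some patients will yield several colony types or resistant non-producers.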